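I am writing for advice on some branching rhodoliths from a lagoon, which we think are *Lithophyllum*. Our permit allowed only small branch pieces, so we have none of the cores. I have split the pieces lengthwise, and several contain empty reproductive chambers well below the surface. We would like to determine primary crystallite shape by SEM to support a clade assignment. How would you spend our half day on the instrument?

Start by finding a secondary hypothallus over those chambers, which are buried conceptacles. Scan their roofs at low power for prostrate cells near the pore canal. With the basal layer absent, these are your best source of regular plates. Most of each branch is perithallus, whose ragged or grainy crystallites could give you a false granular score.

Next, close in on the junctions between those prostrate filaments. Read only the outermost layer, lying parallel to the membrane, and disregard the radial rods and grainy lumen lining. Seek thin, closely set rhomboids about 0.3–0.4 µm across, viewed face-on because their edges mimic rods. Confirm them in several cells and log the tissue. For pieces lacking hypothallus, inspect epithallial and meristem side walls, and report "undetermined" if only irregular grains appear.

Rhomboids accompanied by radial secondary rods favour the Lithophylloideae, although species identification requires further characters or DNA. The basis for this plan is narrow, and other groups have had uneven success, so reserve half an hour to verify it on sequenced material.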